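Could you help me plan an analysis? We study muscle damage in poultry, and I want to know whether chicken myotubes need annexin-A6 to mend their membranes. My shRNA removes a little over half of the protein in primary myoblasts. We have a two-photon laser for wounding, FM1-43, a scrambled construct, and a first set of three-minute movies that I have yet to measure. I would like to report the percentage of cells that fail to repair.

Most people would start by calling every plateau a success and every steep rise a failure. After partial depletion, though, perhaps half the traces may creep upward or flatten very high, probably because cells retain different amounts of protein. Counting only clear failures can understate the defect, and a forced cutoff conceals the doubt. Make later cell loss your main endpoint.

1. Check that depleted myoblasts fuse, since annexin loss can stop them. If they do not, transduce about eight hours after starting differentiation.
2. Measure depletion in myotubes by immunofluorescence, because a blot includes unfused cells.
3. Use gridded glass. Photograph each field, note its code, and number the targets and some neighbors to leave unwounded.
4. Wound the targets in turn in 2 mM calcium, over about one square micrometer, at a dose most controls survive.
5. Image every one to two seconds for a few minutes, expecting controls to plateau near 80 seconds. Using your controls with and without calcium as references, call low plateaus repaired, large continuing rises unrepaired, and everything else undetermined.
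6. Photograph the fields one hour after wounding and mark every numbered cell attached or missing. This matters most, so never discard a vanished cell.
7. Divide missing wounded cells by all wounded cells. Compare with scrambled controls, aiming for about 100 cells per condition over five independent experiments, and show the dye categories too.

Detachment only stands in for death. Verify that unwounded neighbors stay put in both groups, apply a viability dye, and confirm specificity with a second shRNA or rescue. The endpoint fails if depletion weakens adhesion or dead cells stay stuck, and it overlooks slow but successful repair.

Results are mixed between labs, and chicken cells may differ from human ones, so check that clearly unrepaired traces predict loss in your cultures.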